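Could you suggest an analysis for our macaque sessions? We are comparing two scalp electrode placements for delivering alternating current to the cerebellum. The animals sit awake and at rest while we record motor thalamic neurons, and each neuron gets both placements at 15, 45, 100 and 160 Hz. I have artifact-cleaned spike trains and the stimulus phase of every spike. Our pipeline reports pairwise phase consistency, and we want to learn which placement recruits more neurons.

Add one calculation before comparing placements. Current can excite opposite walls of a cerebellar fold on opposite half-cycles, so a thalamic neuron may have two preferred phases 180° apart. Pairwise phase consistency can then sit near zero despite precise timing. A placement that reaches both walls evenly could appear to be the worse one.

For every neuron, placement and frequency, draw the phase histogram and obtain two phase-locking values, PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Multiplying the phases by two makes opposing peaks reinforce each other. Count a neuron as recruited when the larger value clears a cautious 4.2/√N, where N is its spike count. You can feed doubled phases into your existing pipeline too.

Match spike counts between placements, allow for the repeated tests, and verify the threshold using dummy periods unrelated to the stimulus or its harmonics. Where a recruited neuron has PLV2 above PLV1, label it bimodal and examine its waveforms across the cycle for residual artifact.

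This pattern is known mainly from anesthetized rats, so let your histograms establish whether and where it occurs in awake monkeys.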